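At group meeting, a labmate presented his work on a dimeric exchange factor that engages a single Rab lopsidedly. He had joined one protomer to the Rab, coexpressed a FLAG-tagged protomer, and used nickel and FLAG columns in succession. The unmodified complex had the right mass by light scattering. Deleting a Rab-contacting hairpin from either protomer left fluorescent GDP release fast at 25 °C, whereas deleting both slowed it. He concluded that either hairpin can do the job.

Redundancy is one explanation, but the mass was measured on the construct least likely to fall apart. The joined protomer's hairpin may anchor the whole complex through its Rab contacts, even if it lies outside the dimer interface. Deleting it could release the FLAG protomer, which still has its hairpin and can form normal dimers. Those dimers might drive exchange on Rab molecules throughout the cuvette. The double deletion would stay slow because anything it releases also lacks hairpins. The same pattern could therefore arise with only one important hairpin.

He should repeat size exclusion with multiangle light scattering on all three mutants at 25 °C in exchange buffer, looking for free dimer and species around twice the intended mass. He should also measure Rab alone and Rab mixed with unfused wild-type dimer. A mutant resembling that mixture would hint at action in trans.

Only mutants that persist as one correctly sized species can support an assignment. If both single deletions do so without swapping subunits, his conclusion stands.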